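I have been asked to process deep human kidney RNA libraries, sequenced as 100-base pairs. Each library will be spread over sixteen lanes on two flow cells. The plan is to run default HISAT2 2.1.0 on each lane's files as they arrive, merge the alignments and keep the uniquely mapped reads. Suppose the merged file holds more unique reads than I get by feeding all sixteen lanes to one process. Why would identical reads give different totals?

Lanes aligned separately are chunks, and chunking makes HISAT2 call some otherwise multimapped reads unique. I should expect 1–2% more unique reads, up to about a tenth fewer secondary alignments and an almost unchanged alignment rate.

Each process learns its own splice junctions. Perhaps small runs miss real ones, or perhaps the big run collects false ones, but neither idea has been tested. I therefore can't count the gain as accuracy or call the pooled run correct. Since I filter on uniqueness, I'll give each library's sixteen lanes to a single process.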